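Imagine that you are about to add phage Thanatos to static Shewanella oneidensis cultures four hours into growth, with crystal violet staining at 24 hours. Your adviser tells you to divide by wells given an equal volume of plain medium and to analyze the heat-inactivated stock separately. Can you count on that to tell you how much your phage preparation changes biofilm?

Yes, you can. It measures the effect of the whole preparation, debris and spent medium included. Heated stock may boost biofilm itself, and taking it out of the denominator stops it from disguising stimulation or inflating removal. Whether that boost appears differs among labs, so look for it in three independent experiments. Subtract your blanks, then report live over medium and heated over medium. If the latter keeps landing near one, take either baseline. If not, show live phage against both, and make medium your headline comparison.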